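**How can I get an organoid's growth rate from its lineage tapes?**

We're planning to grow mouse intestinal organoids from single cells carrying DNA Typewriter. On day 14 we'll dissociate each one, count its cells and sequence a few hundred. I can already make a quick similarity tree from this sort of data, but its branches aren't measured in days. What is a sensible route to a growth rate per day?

**Best answer:** Most people would keep the quick UPGMA tree and ask SciPhy to put dates on it. In HEK293T Typewriter recordings, that more than doubles constant-rate growth. Fixing the sampling fraction at the counted ratio pushes those cells' estimates the other way. Neither effect is established for organoids, so take the following as a starting point and test it against your counts.

Run SciPhy in BEAST 2, sampling topology and times together. Use separate editing rates for the tapes, unequal insertion probabilities and an origin fixed at day 14 before harvest. Estimate the sampling fraction too.

If that's too slow, compute UPGMA on order-aware distances, multiply each branch by 14 divided by root height, and fit birth-death-sampling with the times locked. Its closeness to the joint result is also unproven in organoids.

For either route, r is birth minus death. See whether exp(14r) lands near the organoid's count and whether ln(2)/r is believable. If you allow growth to slow over time, inspect every period's doubling time. Go with the joint fit, and report rates that pass these checks.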